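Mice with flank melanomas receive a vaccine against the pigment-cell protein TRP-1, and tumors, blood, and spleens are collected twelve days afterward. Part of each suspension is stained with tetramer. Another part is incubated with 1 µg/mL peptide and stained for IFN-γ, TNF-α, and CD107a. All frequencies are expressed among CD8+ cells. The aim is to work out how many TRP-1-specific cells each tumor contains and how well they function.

Let N be the true frequency of specific cells. A proportion p has enough receptor density and affinity to retain tetramer, so the background-subtracted reading is T = Np. A proportion q crosses the IFN-γ threshold after hours of peptide, giving G = Nq.

The customary functional fraction is therefore G/T = q/p. It equals q only when p is one. For newly primed, self-reactive cells in tumors, p can fall below q, because even a feeble producer counts as positive. The quotient can then exceed 100% in an impaired population.

What the data do supply is relative detection, R = T/G = p/q. Calculate it for each tissue. Finding R near one in blood and below one in tumor suggests local tetramer undercounting. Two equations cannot determine three unknowns, so N stays unknown. Nor is the direction guaranteed: support is limited, and high-affinity receptors or long exhaustion may reverse it.

Function needs measures from which N and p drop out. Titrate peptide tenfold and calculate G(dose)/G(top dose), confirming a plateau. Lower intermediate values in tumor than in spleen indicate reduced avidity. Likewise, compare IFN-γ intensity, TNF-α, and CD107a within the responders.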